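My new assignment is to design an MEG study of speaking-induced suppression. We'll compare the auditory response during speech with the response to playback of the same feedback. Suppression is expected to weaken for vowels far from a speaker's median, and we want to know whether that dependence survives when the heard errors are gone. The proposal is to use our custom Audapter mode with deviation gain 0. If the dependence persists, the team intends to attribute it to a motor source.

The motor interpretation requires that off-center productions stop coming with off-center feedback, and I can't get that assurance from the setting. In this mode, gain 0 leaves about half the deviation measured at mid-vowel, with the amount differing among speakers. A persisting effect could still be auditory. The mode's average accuracy at gain 2.5 doesn't help me with attenuation.

So the audio needs checking before I spend scanner time.

First, I'll collect baseline productions and find each speaker's median F1 and F2 for each vowel.

Second, I'll pilot gain 0 alongside a gain 1 control, recording both the microphone and the signal sent to the earphones. I'll keep recording both during MEG, and use the actual feedback for playback.

Third, I'll track the formants offline over 40–60% of each vowel. I also want 5–30%, since the early auditory response concerns the start of the sound, and the mid-vowel figure may not apply there.

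Fourth, I'll convert each formant with c = 1200 × log2(F / median) and compute D = sqrt(c1² + c2²) per trial. For each speaker, gain and window, R = mean heard D / mean produced D.

Fifth, I'll preregister exclusion of speakers whose R is 1 or more at gain 0, because they show no reduction. Everyone else's R gets reported with the gain.

Then there's the inference. R won't tell me whether people perceive what remains. If the relation between suppression and produced deviation is unchanged, I can say only that a reduction of the measured size had no detectable effect on it. That would not demonstrate a motor source.

If the pilot leaves about half, moving to gain 0.5 has no appeal, since we want as much reduction as we can get. I'll keep gain 0, confirm R in the MEG setup, and rewrite the aim as a test of how partially reduced feedback deviation affects suppression.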